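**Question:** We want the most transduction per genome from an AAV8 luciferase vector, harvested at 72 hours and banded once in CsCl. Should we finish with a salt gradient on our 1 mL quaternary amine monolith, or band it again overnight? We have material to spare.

**Best answer:** Banding twice selects twice on one property, so anything sharing that property stays in and is counted as product. Fungal extracts pose this problem on chromatography plates, where another metabolite can travel with the hormone auxin until its staining colour betrays it.

Your density band includes full capsids that expose VP1's negatively charged N-terminus. They inflate apparent purity and, on limited evidence, transduce less well.

Choose the monolith, with 10 mM MgCl₂ in both pH 9.0 running buffers. That resolves these particles as a late peak, whereas without magnesium they largely merge with the main one. The customary 2 mM is unverified for AAV8. Dilute the feed in magnesium-free starting buffer, run to about 250 mM NaCl, exclude the late peak and neutralize promptly, expecting at most about 1.2-fold better potency.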